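Milk stored in 75% ethanol seems a poor candidate for host DNA removal, since damaged bacteria should lose their DNA to the same digesting enzyme. Yet, for unknown reasons, enough can remain to detect scarce organisms by sequencing.

Similarly, formalin kills bacteria and reacts with amino groups, so it might seem to preclude antibody staining of an amino-bearing capsule. Polyclonal antibodies can nevertheless bind strongly. In both cases, the detector needs only a part that outlasts the organism.

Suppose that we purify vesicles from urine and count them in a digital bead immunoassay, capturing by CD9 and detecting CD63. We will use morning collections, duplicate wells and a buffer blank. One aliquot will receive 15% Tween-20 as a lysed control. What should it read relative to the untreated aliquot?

This control destroys a structure, although detection requires only some of its components. Such signals often persist in the debris. Here the durable unit, corresponding to the DNA or capsule, is any patch of membrane bearing both proteins. We should suspect that the control will read high, making a sound assay look nonspecific.

With plasma vesicles assayed for CD81 and CD63, limited evidence shows that 15% Tween-20 can nearly triple the signal, probably by dividing each vesicle into several countable pieces. Prolonged sonication brings it near background and is the better-supported negative control.

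Urinary vesicles and this antibody pair need their own check. Beside the Tween-20 aliquot, run matched, detergent-free aliquots sonicated with cooling for 0, 5, 10, 20 and 30 minutes. Adopt the shortest time at which the signal levels off near the blank.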